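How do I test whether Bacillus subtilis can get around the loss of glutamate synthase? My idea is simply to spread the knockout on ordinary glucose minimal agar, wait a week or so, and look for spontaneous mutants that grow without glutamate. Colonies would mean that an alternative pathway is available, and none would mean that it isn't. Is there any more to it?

Yes, the nitrogen content decides what you see. Ordinary agar has 25 mM ammonium sulphate, and about 10⁷ gltAB cells give no suppressors on it, so you would wrongly rule out an alternative pathway. With more ammonium, and above all with urea as well, the same strain produces mutants that use aspartase instead.

Make your glucose minimal agar with 134 mM ammonium sulphate plus 74 mM urea. Spread roughly 10⁷ washed cells, leave them eight days at 37°C, and collect both early and late colonies. Base your answer on those plates.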